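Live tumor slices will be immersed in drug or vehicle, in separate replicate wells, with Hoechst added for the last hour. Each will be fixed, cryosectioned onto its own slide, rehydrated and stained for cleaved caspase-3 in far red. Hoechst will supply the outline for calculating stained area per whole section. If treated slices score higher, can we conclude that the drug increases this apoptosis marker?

Bleed-through is the usual worry, but blue and far-red emissions are well separated.

A subtler issue is that a mobile label is applied before processing and read afterward, when it may occupy more territory. Hoechst can spread to all nuclei on wetting, probably from residual dye, so delivery maps must be recorded dry. But that misleads only when dye position identifies the exposed cells. Here the well determines treatment, and Hoechst merely outlines tissue, which it still does if every nucleus stains. A reproducible increase would support your conclusion.

1. Rehydrate, stain and mount as drafted.
2. Image both channels together.
3. Divide caspase-positive area by tissue area, and compare drug with vehicle across replicate wells.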